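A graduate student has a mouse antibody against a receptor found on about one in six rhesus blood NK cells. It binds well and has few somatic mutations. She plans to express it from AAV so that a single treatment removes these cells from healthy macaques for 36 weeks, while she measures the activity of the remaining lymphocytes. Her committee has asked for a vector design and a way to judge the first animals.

Question 1. Vectored HIV antibodies often succumb to anti-drug antibodies (ADA). Should she therefore graft frameworks or immunosuppress?

She should begin with neither. Those antibodies are unusually mutated, a trait associated with ADA, so their record may greatly inflate her risk. Mouse origin alone does not prevent months of depletion. Grafting might weaken binding, and immunosuppression would change the activity she measures.

Question 2. What should she try first?

She should attach the original variable domains to rhesus IgG1-LS with a heavy-chain tag, in a cassette bearing three miR-142 target sites. Seronegative animals with compatible receptor allotypes receive 3 × 10^12 genome copies/kg of AAV9, spread over six intramuscular sites. Support for this design is limited, particularly in uninfected animals, so a small group should complete all 36 weeks first.

Question 3. Suppose ADA rises slightly in the second month. Has the design failed?

That alone is no sign of failure, which would also bring collapsing serum antibody and returning targets. She should keep monitoring, using tag staining to reveal any cells that are merely coated.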